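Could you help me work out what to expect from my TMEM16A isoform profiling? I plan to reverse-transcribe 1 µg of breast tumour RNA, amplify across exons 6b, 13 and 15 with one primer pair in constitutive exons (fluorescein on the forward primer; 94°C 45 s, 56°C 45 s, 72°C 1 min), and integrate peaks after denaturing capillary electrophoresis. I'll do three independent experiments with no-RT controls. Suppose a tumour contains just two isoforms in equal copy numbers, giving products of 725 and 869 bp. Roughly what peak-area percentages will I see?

Let's start with what makes peak area a count of molecules. Each labelled strand carries one fluorescein, so the 869 bp product is no brighter than the 725 bp product. Denaturing electrophoresis also separates any heteroduplexes formed late in PCR. Equal product numbers should therefore give about equal areas.

This kind of assay works best on intact RNA and short products, so we should ask whether tumour RNA and these longer products qualify. A break anywhere between the primers loses a template, and the longer isoform offers 144 extra bases to break. To get a 2:1 bias, we would need about one break per 200 bases, which would leave only a few percent of either template intact. That is a real prospect with formalin-fixed tissue, but with decent frozen RNA, at roughly one break per several thousand bases, the split moves by only a point or so.

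We should also consider whether the shorter product amplifies better. Both use the same primers, their lengths differ by only 20%, and a minute is normally enough to extend either. As a rough illustration, a 1% advantage per cycle over 30 cycles gives 57:43, while 70:30 needs nearly 3% in every cycle. A mild skew is plausible, but these conditions give us little reason to expect a large one.

With reasonably intact RNA, we should see roughly 50% in each peak, probably leaning towards the 725 bp product, perhaps 55:45. An equimolar mix of the two cloned templates would calibrate the amplification and detection bias if you need finer accuracy.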